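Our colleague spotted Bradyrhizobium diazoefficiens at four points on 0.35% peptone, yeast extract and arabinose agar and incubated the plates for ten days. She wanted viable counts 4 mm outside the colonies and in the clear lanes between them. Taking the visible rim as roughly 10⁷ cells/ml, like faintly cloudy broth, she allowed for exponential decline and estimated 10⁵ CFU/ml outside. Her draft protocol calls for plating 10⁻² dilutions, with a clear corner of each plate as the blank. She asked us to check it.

Clear agar around these colonies can be densely populated. Expect roughly 10⁷ CFU/ml at 4 mm and 10⁸ in the lanes, so her outer estimate could be 100-fold low and her drops uncountable. A thin, hazy layer can hide many cells, and swimmers appear to run ahead without growing to full density. How much each effect contributes is unknown.

She should widen the dilutions first. Add 100 µl of agar to 900 µl of sterile diluent, vortex for 30 seconds, shake for 10 minutes and vortex again. Plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶, extending to 10⁻⁸ for turbid agar, and count after about five days. CFU/ml equals mean colonies per drop divided by (0.02 ml × total dilution), including the initial tenfold step.

Her blank must be a separate uninoculated plate, since the corner may contain cells. The expected densities are rough guides from one strain, so she should sample several distances, working inward, and extend a pilot transect until counts reach the detection limit.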